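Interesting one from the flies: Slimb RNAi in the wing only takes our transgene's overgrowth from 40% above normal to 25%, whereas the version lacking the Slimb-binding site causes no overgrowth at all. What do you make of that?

My best bet is incomplete knockdown. RNAi leaves some Slimb for your protein to use, whereas removing the site can abolish binding. The next possibility is that the deletion also destabilises the protein or removes another partner's site. Slimb loss also stabilises Armadillo and Ci, so its own growth effects could be masking stronger suppression.

I would first compare driver alone, RNAi alone, transgene alone and the combination, measuring about 20 wings of one sex each. Balance UAS numbers with a neutral RNAi, because Gal4 dilution alone could explain a drop from 40% to 25%. If Slimb RNAi by itself enlarges wings by about 25%, suppression may already be complete.

Stain discs for Armadillo or full-length Ci to gauge knockdown. If they barely accumulate, add Dicer-2, use a second hairpin or move all the crosses to 29°C. Suppression that deepens with knockdown supports Slimb dependence. Also compare the level and localisation of both transgenic proteins, ideally expressed from the same landing site. If the mutant is scarce or misplaced, try point mutations instead.

Even if Armadillo and Ci accumulate, enough Slimb may remain for your protein. Whether needing the site means needing Slimb is uncertain, so if overgrowth persists, express each transgene in slimb null MARCM clones and compare with null clones alone. If wild type falls to the mutant's level and adding Slimb back restores its effect, it needs Slimb. If it still drives more growth than the mutant, that would indicate a Slimb-independent activity, and a reason to look for another partner at that site.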